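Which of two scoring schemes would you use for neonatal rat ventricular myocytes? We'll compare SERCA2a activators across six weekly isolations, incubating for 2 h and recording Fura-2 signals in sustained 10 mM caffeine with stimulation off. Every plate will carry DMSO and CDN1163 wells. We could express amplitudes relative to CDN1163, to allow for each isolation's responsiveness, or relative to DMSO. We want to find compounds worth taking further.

The first scheme turns an active compound into a unit of measurement. That works if its effect is the same in kind as the one being measured. If it moves the signal by an additional route, the unit is distorted, and the distortion can vary between preparations independently of the effect you care about.

There is reason to suspect such a route for CDN1163. In the HL-1 cardiac line, a 2 h exposure heightens the caffeine peak, but half-decay also grows with dose from some 3 s to some 50 s, whereas other activators stay within 3–5 s. It possibly slows the Na⁺/Ca²⁺ exchanger. Calcium that leaves slowly may build to a higher peak, so your unit could be too large, and you would write off selective compounds as partial activators. Neither the slowing in rat cells nor its contribution to the peak can be assumed.

I'd take the second scheme. Divide each well's peak-minus-baseline by the mean for DMSO on that plate, which also allows for weekly differences. On the first isolation, follow the highest CDN1163 dose for three minutes, with no more than 2 s between readings. If the effect extends to your cells, those traces should fall much more slowly than DMSO's. Either way, measure half-decay in all wells, since a candidate could have the same fault. Set aside doses that more than double it, adjusting that tentative limit to your variability, and choose compounds on their remaining amplitudes over DMSO.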